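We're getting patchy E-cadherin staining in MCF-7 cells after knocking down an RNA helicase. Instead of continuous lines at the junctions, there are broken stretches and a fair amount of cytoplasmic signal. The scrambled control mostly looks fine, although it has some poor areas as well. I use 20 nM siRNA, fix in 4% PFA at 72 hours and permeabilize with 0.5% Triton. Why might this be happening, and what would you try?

My best bet is a real junction defect exaggerated by your staining conditions, since the control has poor patches too.

- Knockdown may leave cells sparser, with immature junctions. Seed so that both groups reach similar confluence, and compare colony interiors.
- Your Triton may be extracting membrane E-cadherin. Try 0.1% for five minutes after 10 to 15 minutes in PFA, and wash beforehand with warm PBS containing calcium and magnesium, because junctions loosen without calcium.
- The siRNA may be toxic or off-target. Try two independent sequences at 5 to 10 nM, confirming knockdown.

Start by comparing both Triton conditions on density-matched coverslips, with methanol at −20°C for ten minutes as a fallback. If controls clean up but both siRNAs still disrupt junctions, blot for E-cadherin and attempt an siRNA-resistant rescue.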